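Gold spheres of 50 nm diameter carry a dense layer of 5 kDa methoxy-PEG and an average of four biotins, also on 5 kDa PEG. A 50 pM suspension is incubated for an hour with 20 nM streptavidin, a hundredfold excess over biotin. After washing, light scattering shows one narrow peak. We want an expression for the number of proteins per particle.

The tether is no longer than its neighbours, so its biotin probably spends most of its time buried. Association can then fall from 10⁷ M⁻¹s⁻¹ to roughly 10²–10³, an inferred range that needs checking by titration.

With protein in excess at concentration C, vacant sites fill according to df/dt = kC(1 − f), giving f = 1 − exp(−kCt). Neither affinity nor the excess ratio appears. Even at k = 10³, an hour at 20 nM gives f ≈ 0.07.

With N randomly distributed sites per particle, protein counts are Poisson with mean m = Nf. Here m ≈ 0.28, so exp(−m), about three quarters, are empty. Raise k by shortening the background to 3 kDa, or failing that, raise C to micromolar levels.

To measure m, assume that each protein contributes equally to capture on a biotin surface. Then m = N × (rate/reference rate), where the reference has protruding biotins and a loading that plateaus with concentration. Use initial rates from washed, equally concentrated particles, subtract a blocked control, and stay well below the transport limit.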